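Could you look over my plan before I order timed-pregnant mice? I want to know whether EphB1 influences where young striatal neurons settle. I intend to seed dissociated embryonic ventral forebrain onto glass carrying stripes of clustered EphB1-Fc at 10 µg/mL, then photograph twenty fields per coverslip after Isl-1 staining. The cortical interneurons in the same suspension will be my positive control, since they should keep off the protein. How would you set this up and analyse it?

Add a stronger coating from the start. At your dose the interneurons are repelled while striatal neurons spread evenly, so your positive control would pass and you would still miss the response you want. At 50 µg/mL, with more clustering antibody, most striatal neurons lie on the stripes.

1. Precluster two mixes with fluorescent anti-human IgG: 10 µg/mL EphB1-Fc with 30 µg/mL antibody, and 50 µg/mL with 80 µg/mL. Raise both ingredients, because nobody has separated their contributions. The stronger mix works, though it is not a known optimum or threshold.
2. Prepare an Fc-only control for each, with the same molarity and antibody concentration.
3. Coat the stripes for 30 minutes at 37°C, then overlay laminin and poly-L-lysine.
4. Seed embryonic day 14 cells at 750 cells/mm² on all four surfaces side by side. Fix after two days and stain.
5. Count Isl-1-positive and Isl-1-negative cells separately, dividing on-stripe and off-stripe counts by their respective areas. Interneurons avoid both coatings, so a combined count could mask the striatal accumulation.
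6. Look at the controls before interpreting a preference. If they shift as well, suspect a coating artefact.
7. Should your striatal cells stay even at both doses, report no preference at those doses and compare Src phosphorylated at tyrosine 418 on and off the stripes. Evenly spread cells can still be detecting the cue, and in striatal neurons phosphorylated Src is lower on the stripes even at the weaker coating.
8. If by settling you mean stopping, test movement separately. Score explant outgrowth by cell type in 5 µg/mL soluble EphB1-Fc against Fc alone. Shorter distances show reduced migration, but cells could still be gathering on stripes through selective adhesion.

If the preference appears only with the stronger mix and both controls stay even, use that mix for the rest of the project.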